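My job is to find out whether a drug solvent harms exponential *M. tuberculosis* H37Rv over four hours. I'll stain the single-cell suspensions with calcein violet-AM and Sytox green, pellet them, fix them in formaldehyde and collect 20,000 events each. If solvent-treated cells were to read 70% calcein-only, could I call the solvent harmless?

Clumping is everyone's first fear with mycobacteria, but these are single-cell suspensions.

What I notice is that I'd be charging a shortfall to sample preparation without evidence. Rough handling often spares the small thing that an instrument detects. Even ubiquitin's delicate bond to cysteine can get through boiling and digestion well enough for mass spectrometry, given ample material and no reducing agent.

If my dye pattern is similarly tough, I'd be blaming fixation for something else, and might clear a harmful solvent.

And it is tough, though I don't know why. Healthy exponential H37Rv, stained and then fixed, gives about 90–95% calcein-only and 0–5% Sytox-only, so 70% would clear nothing. I'll include an untreated culture of the same age and wrap the Sytox boundary around its stained live cluster. If it reaches 90%, the solvent is implicated. If it too reads 70%, mostly through double-positives, I'll repeat with younger cells.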